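When receptor responses in brain sections look far stronger with fresh nitric oxide donor than with a spent stock, it is easy to credit the whole gap to the fresh donor. However, aged S-nitrosocysteine can nearly abolish those responses, probably through decomposition products.

Weathered rock that yields less to chemical extraction than fresh rock is just as easily misread as containing no new minerals. Crushing probably gives the fresh sample reactive surfaces that leaching later removes. In both fields, the supposed blank contributes to the answer.

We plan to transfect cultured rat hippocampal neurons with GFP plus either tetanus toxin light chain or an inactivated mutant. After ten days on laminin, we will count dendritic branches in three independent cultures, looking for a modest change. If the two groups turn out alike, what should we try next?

A comparison between two interventions reveals only how they differ, so two that act alike can resemble two that do nothing. The mutant occupies the place of the spent donor or fresh rock. If it moves branching in the toxin's direction, the effect will be underestimated, as the minerals are, and a real phenotype might be abandoned.

That is unproven for rat neurons, but limited evidence in flies shows that the inactivated toxin IMPTNT-V can slightly alter branching, perhaps because some activity survives. Repeat the experiment with GFP-only neurons from the same cultures, comparing each construct with them and with the other. If all three agree within narrow confidence intervals, the null result stands. If both constructs depart equally from GFP alone, report a change that could reflect either residual activity or a nonspecific effect of expression.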